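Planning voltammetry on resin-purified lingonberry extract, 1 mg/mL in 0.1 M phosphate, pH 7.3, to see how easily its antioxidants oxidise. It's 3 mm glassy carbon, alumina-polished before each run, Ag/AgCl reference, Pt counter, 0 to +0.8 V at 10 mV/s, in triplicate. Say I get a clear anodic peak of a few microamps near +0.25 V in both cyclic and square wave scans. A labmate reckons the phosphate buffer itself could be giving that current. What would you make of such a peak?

Let's start with what the electrode measures. We get current from charging the interface and from anything that transfers electrons there. Charging gives a broad, fairly featureless background in a cyclic scan, and square wave sampling largely rejects it. A clear peak at the same potential in both methods points to a real redox process.

Could phosphate supply it? Its phosphorus is already fully oxidised, and neither phosphate nor water oxidises on glassy carbon anywhere near +0.25 V. As for charging, our disc has an area of about 0.07 cm². With a rough capacitance of 20 to 100 μF/cm² at 10 mV/s, we expect about 0.01 to 0.07 μA. That is tens to hundreds of times too small, as well as the wrong shape.

We might also wonder about quinone-like groups on the polished carbon, which can respond in this region. On an ordinarily polished electrode at this slow scan rate, though, they give a faint, broad hump well below a microamp. So if our extract contained nothing oxidisable, we would see an almost flat trace.

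Now let's compare the extract. Lingonberries contain catechins, procyanidins, quercetin glycosides and cyanidin pigments, whose catechol groups oxidise at around this potential in neutral solution. At 1 mg/mL, a phenolic-enriched extract could supply very roughly millimolar concentrations of these groups, which is ample for a few microamps on our electrode.

We should read the peak as oxidation of readily oxidised lingonberry phenolics, most likely catechol groups forming quinones. A buffer-only scan should show your labmate a low background with no comparable peak. The +0.25 V position describes how easily that group of compounds oxidises at pH 7.3, and the plan can go ahead as it stands.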